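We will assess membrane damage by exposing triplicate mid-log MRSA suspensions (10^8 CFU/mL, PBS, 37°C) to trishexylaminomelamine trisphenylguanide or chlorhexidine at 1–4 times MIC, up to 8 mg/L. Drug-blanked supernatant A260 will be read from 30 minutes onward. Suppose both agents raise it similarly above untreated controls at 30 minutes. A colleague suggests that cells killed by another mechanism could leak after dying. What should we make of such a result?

We will read this result as good evidence that the compound rapidly damages the MRSA membrane, causing leakage comparable to that from chlorhexidine at the concentrations tested.

Supernatant A260 rises when nucleotides and related material escape from the cytoplasm. The drug blanks account for absorbance by the agents themselves, and the untreated suspensions account for spontaneous leakage in PBS.

For leakage after death to explain the rise, the compound would have to kill through another target and the dead cells would then have to lose their permeability barrier, all within 30 minutes. Loss of viability does not by itself open a cell. After inhibition of protein, nucleic acid or wall synthesis, appreciable leakage generally depends on autolysis or gradual breakdown, usually over an hour to several hours. Cells in PBS are also barely growing, which slows these routes further. Such leakage could contribute to late readings, but is very unlikely to match a known membrane-active agent at the first one.

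The chemistry agrees with this reading, since cationic guanide groups and hydrophobic chains are suited to binding and disrupting anionic bacterial membranes. The doses are also only 1–4 times MIC, so the damage occurs in the range where antibacterial activity appears.

We will therefore keep the design, use the 30-minute reading as the main comparison, and report early membrane damage as a likely basis of the compound's activity.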